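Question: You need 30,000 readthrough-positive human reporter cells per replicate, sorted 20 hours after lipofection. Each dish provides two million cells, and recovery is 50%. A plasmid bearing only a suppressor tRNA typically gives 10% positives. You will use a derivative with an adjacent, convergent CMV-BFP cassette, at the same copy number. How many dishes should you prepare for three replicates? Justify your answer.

Model answer: The quoted frequency belongs to a gene that has its plasmid to itself. Adding a strongly transcribed unit can lower the first gene's output despite their different polymerases, possibly through nuclear mislocalization. Applying 10% to the BFP derivative would suggest that one dish covers everything, and would leave every replicate short.

A strong Pol II cassette can reduce suppressor-positive cells severalfold, to below 2%, whether convergent or tandem. Checking BFP or the brightness of positive cells would not reveal this.

I would allow a tenfold margin and assume 1%. Each replicate then needs 30,000 / (0.01 × 0.5), or six million cells, making nine dishes in total. Before committing, I would pilot both plasmids and a mixture of the original with separate BFP, at equal copy numbers. I would choose the mixture if it preserves readthrough, and recalculate from the positive percentage of all live cells.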